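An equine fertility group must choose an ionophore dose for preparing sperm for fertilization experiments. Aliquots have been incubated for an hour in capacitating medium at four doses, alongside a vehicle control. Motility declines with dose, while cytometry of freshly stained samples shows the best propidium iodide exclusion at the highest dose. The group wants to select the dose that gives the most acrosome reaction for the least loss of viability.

Most people would subtract the control from each dose and rank the differences. That assumes every tube is sampled alike.

Let L be the true live fraction and s the share of live sperm remaining single. If dead sperm stay single, gated viability is sL/(sL + 1 − L). Motile sperm agglutinate in capacitating medium, so s is small in controls, lowering viability by perhaps 20–30 points and overcounting dead, reacted cells. Ionophore stops movement and pushes s toward one, creating an apparent benefit.

Since s is unknown, repeat the experiment with every tube dispersed. Dispersal harms membranes, so first stain with fixable viability dye (1 µL per million sperm in 1 mL of PBS, 30 minutes) and fix in 2% paraformaldehyde. Wash, apply 1% Triton X-100 for 10 minutes, wash again, and label in Accumax with about 37.5 µg/mL FITC-PSA for 10 minutes. Dilute with Accumax and acquire, scoring PSA-dim cells as reacted.

Validation is limited, so confirm that control integrity roughly matches or exceeds motility. Then rank doses by live reacted percentage, with motility alongside, because those sperm may no longer swim.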